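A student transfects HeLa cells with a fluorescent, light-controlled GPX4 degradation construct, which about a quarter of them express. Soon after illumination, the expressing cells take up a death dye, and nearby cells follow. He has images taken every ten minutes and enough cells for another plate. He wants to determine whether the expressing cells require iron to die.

Use the membrane-permeable chelator 2,2′-bipyridyl at 100 µM, starting roughly 30–60 minutes before illumination and keeping it present, with 0.1% DMSO as the control.

**1. Why would deferoxamine be a poor sole test?**

It mainly binds iron outside cells and enters only slowly by endocytosis. After such an abrupt trigger, it can halt spread yet leave expressing cells dying, even with several hours of pretreatment. Its failure would not exclude a need for iron.

**2. How should he measure rescue?**

He should identify expressing cells before light removes their tag, then compare areas under the percent-death curves separately for them and their neighbors. A smaller area for expressing cells in bipyridyl supports iron dependence. Pooling would let surviving neighbors pass for partial rescue.

**3. What should he verify?**

He should confirm that bipyridyl is tolerated in darkness and permits GPX4 degradation. Since it also binds other metals, he should check that 3 µM ferrostatin-1, added before illumination, protects. Findings are few and inconsistent across labs, so he should also test 100 µM deferoxamine himself.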